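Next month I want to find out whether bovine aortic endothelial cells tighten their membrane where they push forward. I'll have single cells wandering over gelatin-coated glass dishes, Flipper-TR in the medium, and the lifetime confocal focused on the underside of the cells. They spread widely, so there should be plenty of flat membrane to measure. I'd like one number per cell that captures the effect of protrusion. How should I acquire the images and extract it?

My first instinct is border lifetime minus central lifetime, but that could come out positive with no contribution from protrusion. Cells on glass show a raised rim 1–2 µm wide. It is there at retracting edges of U2OS and RPE1, and it persists in micropatterned HeLa after actin arrest, probably because the slice takes in higher-lifetime membrane as it curves upward. Those aren't endothelial cells, so I need to find out whether mine do the same.

The more useful feature is the long one. Behind protruding U2OS and RPE1 edges, lifetime falls roughly linearly for about 10 µm. My number should capture that.

First, I'll record a time series with 10 min gaps, since phototoxicity can arrest the very actin I'm studying. From successive outlines I'll mark stretches advancing or withdrawing faster than 0.2 µm/min.

Second, I'll draw profiles running at least 10 µm inward from both sorts of stretch, keeping the two averages separate for each cell.

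Third, I'll add latrunculin A to 1 µM, wait 30 min and profile again, using only cells that are still spread.

Fourth, I'll compare shapes. A thin peak that appears at front and back and survives the drug can't count as evidence of protrusive tension. An extended slope that the drug removes depends on actin.

Fifth, if there is a rim, I'll measure its width in the arrested cells, or just cut the outer 2 µm, and fit a line to the rest. I accept losing any real signal in that strip. If the retracting and arrested profiles turn out level, I can fit the raw profile.

Long gradients are clearest in persistent migrators, and non-adherent blebbing HeLa lack them, so a flat result in my wanderers wouldn't mean they aren't protruding. Turning lifetime into tension would also take a calibration.

My number will be the inward slope behind protrusions, in ns/µm, reported next to the retracting and latrunculin slopes.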